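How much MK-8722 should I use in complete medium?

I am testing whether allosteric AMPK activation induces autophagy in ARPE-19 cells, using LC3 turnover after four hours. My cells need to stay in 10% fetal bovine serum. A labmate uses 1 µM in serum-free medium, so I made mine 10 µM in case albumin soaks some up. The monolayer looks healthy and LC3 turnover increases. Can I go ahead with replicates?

Hold off, because you do not know that serum removes anything like nine tenths of the drug. If much remains free, it can inhibit respiration without killing cells. The resulting AMP rise also activates AMPK, and you would be counting stress-induced autophagy as an allosteric effect.

Find the dose in complete medium. Set up four-hour treatments with vehicle, 0.1, 0.3, 1, 3 and 10 µM, adding a phenformin well as a positive control for stress. Probe phospho-ACC, phospho-raptor and AMPK phospho-Thr172. Run your replicates with the least drug that gives robust substrate signals and near-basal Thr172. Serum may shift that point, but the size of the shift is poorly established. Without a titration, stay near 1 µM.

If extra drug mostly adds Thr172 phosphorylation, suspect stress, although reduced dephosphorylation can look the same. Follow up with respirometry or calculate energy charge as (ATP + 0.5 × ADP)/(ATP + ADP + AMP). A fall supports stress, while a steady charge can miss a mild deficit that AMPK has buffered.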